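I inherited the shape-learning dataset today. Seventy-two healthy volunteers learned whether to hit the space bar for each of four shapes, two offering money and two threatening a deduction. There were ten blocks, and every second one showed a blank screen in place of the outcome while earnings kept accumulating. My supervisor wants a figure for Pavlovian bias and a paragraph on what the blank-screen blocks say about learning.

I should estimate bias separately for the two block types and expect more of it without feedback. Treating the blank-screen blocks as a clean view of learning would be a mistake. The shapes keep their value, and pressing tends to drop mostly for those threatening a loss. That could enlarge the bias by a third or more even if total accuracy improves. The evidence is limited, so I need to check it here.

First I will tabulate accuracy by volunteer, condition and block, and compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

Next comes the mixed model, accuracy ~ action × valence × block type × centered block number. Nogo, avoid and no-feedback get +0.5, and their opposites get −0.5. A positive action × valence × block type term then means more bias with the blank screen. I will keep its participant random slope if estimable, since dropping it can overstate precision. Block number matters because the blank blocks come later on average, and I cannot assume practice shrinks bias.

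My most important table will show the change in each of the four conditions, alongside overall accuracy and go minus nogo accuracy. I expect go-to-avoid to fall, nogo-to-avoid to rise and the win conditions to move less. If the nogo gains outweigh the go losses, people will look both more accurate and more biased.

That pattern would leave two explanations open. Unseen consequences might lower perceived control and favor Pavlovian responding. Or people might become generally cautious, which would barely show in go-to-win if it is near ceiling.

To check, I will refit with trial-level logistic regression for scale dependence, compare each blank block with its neighbors for nonlinear learning, and compare learning models in which go bias, Pavlovian weight or both vary by block type. Any claim about perceived control must wait until we measure or manipulate it.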